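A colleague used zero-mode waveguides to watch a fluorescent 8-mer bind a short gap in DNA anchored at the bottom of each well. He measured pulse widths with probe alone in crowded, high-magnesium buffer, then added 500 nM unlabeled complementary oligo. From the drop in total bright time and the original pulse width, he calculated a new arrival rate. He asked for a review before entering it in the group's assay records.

The calculation needs fresh pulse widths. Complementary oligo at 100–600 nM can markedly shorten a probe's stay in a gap without a designed toehold, and waveguides do not change that chemistry. Dividing bright time by the old width would then underestimate arrivals and exaggerate blocking.

He should count pulses directly and fit their durations across separate matched and single-mismatch titrations, including zero. Both quantities may fall, especially with the match. Because shortening has not appeared consistently across labs, he should check these curves and retain the original width only if durations hold steady.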